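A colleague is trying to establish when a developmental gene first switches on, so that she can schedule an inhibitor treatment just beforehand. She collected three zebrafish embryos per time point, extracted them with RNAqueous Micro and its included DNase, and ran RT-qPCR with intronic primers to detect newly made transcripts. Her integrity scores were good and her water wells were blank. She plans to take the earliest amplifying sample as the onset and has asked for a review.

First run 2 ng of each RNA without reverse transcription, targeting a genomic reference amplicon and a multicopy repeat, which reveals residue single genes miss. Intronic primers amplify leftover DNA, so her onset could be falsely early despite blank water wells.

Weak repeat signal alone indicates traces. If both amplify, add heat-labile double-strand-specific DNase and retest, because DNA can survive both RNAqueous's digest and another. For fresh embryos, limited evidence favors RNeasy Plus Micro, whose column alone removes nearly all DNA. Accept an onset only above that sample's intronic no-RT background.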